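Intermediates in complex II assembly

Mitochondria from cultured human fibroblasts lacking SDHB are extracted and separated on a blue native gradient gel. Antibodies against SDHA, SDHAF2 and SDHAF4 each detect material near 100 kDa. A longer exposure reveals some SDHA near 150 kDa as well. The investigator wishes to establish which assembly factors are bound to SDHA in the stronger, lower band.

Although the three masses total about 100 kDa, a band should be assigned from measured migration. SDHAF4 is small and disordered. It can make a complex run at 1.5 to 2 times its mass, and it can form oligomers without any partner.

First, run dilutions of each purified protein on native and SDS gels. A native ladder that becomes one SDS band suggests self-association. Next comes the decisive comparison. Reconstitute SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex, verify their composition, and run them at 4 °C beside the extract. Probe entire lanes for every component.

Where the complexes containing SDHAF4 run near 150 kDa, the lower band is probably SDHA–SDHAF2, perhaps with free SDHA, overlapping separate SDHAF4 oligomers. Test this by co-immunoprecipitation in knockout and rescue lines, measuring expression as you go. Label the oligomers as inferred, since their presence at natural levels is uncertain.

Reported positions vary between laboratories, so establish your own. When extending this approach to membrane subunits, match detergent and lipid before excluding any candidate.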